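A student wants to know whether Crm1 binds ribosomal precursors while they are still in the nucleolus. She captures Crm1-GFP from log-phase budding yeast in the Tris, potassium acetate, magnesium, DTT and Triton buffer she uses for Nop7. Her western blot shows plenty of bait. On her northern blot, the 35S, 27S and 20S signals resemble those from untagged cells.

**Does this exclude nucleolar binding?**

No. The known pre-40S and pre-60S cargoes are missing too. A buffer that preserves assembly factor binding can lose every Crm1 association with pre-ribosomes.

**What should she use instead?**

She should bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, plus protease and RNase inhibitors.

**What should she expect?**

She should recover 35S, 27S and 20S without adding Ran. Support is only qualitative, so she should test both recipes on one extract.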